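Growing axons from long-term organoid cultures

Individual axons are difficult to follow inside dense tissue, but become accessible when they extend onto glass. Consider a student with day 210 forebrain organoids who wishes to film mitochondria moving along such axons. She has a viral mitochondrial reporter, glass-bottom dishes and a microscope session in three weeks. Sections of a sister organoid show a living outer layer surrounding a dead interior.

The tissue should stay whole until about five days before filming, then be sliced and plated in one sitting. Earlier slicing would nourish the interior better, but sections stored afloat for days may no longer adhere. Necrosis is easier to tolerate, since the centre is usually shed and the viable ring can still attach and extend axons.

The reporter is applied 48 hours before cutting. Dishes receive 0.1 mg/mL poly-D-lysine overnight and are rinsed and dried. On the day, they are coated with Matrigel for one hour at 37°C and washed with saline. Smaller organoids are embedded in 3% low-melt agarose and sectioned at 200–250 µm in ice-cold buffered saline. **Recovery in the incubator lasts only 1–3 hours.** Sections with healthy margins are then positioned by wide-bore pipette and gently covered with medium.

Attachment is checked on feeding two days later. Outgrowth generally appears within four days and includes astrocytes, so axon identity requires staining. Because this guidance rests on few observations, any longer interval should first be compared with same-day plating within one batch.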